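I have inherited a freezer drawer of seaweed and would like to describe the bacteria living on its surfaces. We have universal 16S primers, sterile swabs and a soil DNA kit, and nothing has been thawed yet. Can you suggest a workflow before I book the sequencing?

A quick swab profile could largely describe the seaweed's chloroplasts, because rubbing breaks host cells. Instead, shake thawed tissue in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover (BFR Peroxyvir) for two hours at 25 °C and 180 rpm. Spin out debris (300 × g, 15 minutes), then pellet bacteria from the liquid (10,000 × g, 10 minutes, 4 °C). Extract without beads, since soil kits can carry more chloroplast DNA. For kelp, put inhibitor removal before yield. Benefits vary by species, so first compare chloroplast fractions against swabs in triplicate.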